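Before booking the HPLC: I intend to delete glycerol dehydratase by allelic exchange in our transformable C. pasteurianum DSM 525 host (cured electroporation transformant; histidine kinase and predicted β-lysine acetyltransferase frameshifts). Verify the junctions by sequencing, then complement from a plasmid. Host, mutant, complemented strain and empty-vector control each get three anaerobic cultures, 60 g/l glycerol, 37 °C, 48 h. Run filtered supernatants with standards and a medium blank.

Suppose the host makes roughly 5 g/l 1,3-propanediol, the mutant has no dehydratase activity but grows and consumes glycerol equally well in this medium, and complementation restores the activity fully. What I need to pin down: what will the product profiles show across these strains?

I start with the route to 1,3-propanediol: glycerol dehydratase makes 3-hydroxypropionaldehyde, which is then reduced using NADH. With no dehydratase activity, the reductase has no substrate, and I see no other route likely to supply appreciable product. The two background frameshifts are shared by all four strains, and the host makes the diol despite them, so they shouldn't disturb the comparison.

My main concern would be redox balance, since this branch disposes of the surplus reducing power generated when glycerol becomes biomass and acids. Losing it could stall fermentation, but equal growth and glycerol consumption are stipulated, so the electrons must be going elsewhere. Five g/l is about 66 mM, representing 66 mM NADH and about 6 g/l glycerol. Converting glycerol to butanol is roughly NADH-neutral, so I would expect the balance to be met through more hydrogen or less acid formation. Even if all the freed glycerol became butanol, it would add only about 2.4 g/l.

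I also wonder about plasmid burden and selection, which could shift titres somewhat. The empty-vector control covers that, and with activity fully restored I see no reason for it to prevent rescue.

So I expect roughly 5 g/l 1,3-propanediol in the host, none above the medium blank in the mutant or the mutant carrying empty vector, and a return to around host levels in the complemented strain. Residual glycerol should be similar, and all four should still make butanol, with smaller amounts of ethanol and acids. The two dehydratase-negative strains will probably show a modest shift towards butanol, with the exact split left for the HPLC to establish. I would book the run.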